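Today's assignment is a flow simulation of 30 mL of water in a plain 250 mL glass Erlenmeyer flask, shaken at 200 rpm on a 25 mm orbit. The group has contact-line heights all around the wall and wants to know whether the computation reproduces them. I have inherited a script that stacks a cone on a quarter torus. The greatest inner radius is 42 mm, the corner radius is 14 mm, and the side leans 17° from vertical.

A quick run of this script could put the liquid in the right place around the flask, yet leave its crest and tail too low, with a shoulder that does not exist. The script creates a kink where torus meets cone. Although it displaces the wall by less than a millimetre, the moving liquid can lose up to about 15 mm of height. That size rests on one operating point, so I would need both geometries to learn it here.

1. I will make the junction tangent, which matters most. With R = 42 mm, r = 14 mm and α = 17°, the arc must sweep 90° + α = 107°. It ends at height r(1 + sin α) = 18.1 mm and radius R − r(1 − cos α) = 41.4 mm.

2. I will use volume of fluid, k-ω SST and 140 µm wall cells, since a laminar model can miss about half the power. For n in revolutions per second and orbit diameter d₀, the rotating horizontal acceleration is (2πn)²d₀/2, or 5.5 m/s².

3. I will plot the height where liquid fraction crosses 0.5 against angle from the centrifugal force, sampling 0.05 to 1 mm from the wall. A flat trace means film, so I will move inward until the outline settles.

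4. I will judge leading edge, crest and tail individually. The crest should match or lie up to 3 mm low. The tail blends into the film and is less certain, but a low tail with a shoulder near 18 mm would send me back to the geometry.

5. I will check integrated viscous plus turbulent dissipation against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here d = 2R, V is fill volume, ρ is density, η is viscosity and Re = ρnd²/η, all in SI units.

I need not tune contact angle or surface tension, or resolve the thin water film, because these hardly affect the outline.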